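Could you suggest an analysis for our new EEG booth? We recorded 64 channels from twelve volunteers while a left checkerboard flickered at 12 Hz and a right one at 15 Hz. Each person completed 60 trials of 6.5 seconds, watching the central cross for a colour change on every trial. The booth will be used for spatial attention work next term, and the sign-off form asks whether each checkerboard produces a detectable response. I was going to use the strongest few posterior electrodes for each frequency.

The usual approach is to measure where the response is strongest, and its flaw is that a change caused by attention need not lie there. A response can peak opposite its stimulus while the attended-minus-unattended difference appears on the same side. Finding such a difference calls for a cluster-based permutation test over the whole scalp.

Your volunteers, however, attended to the cross throughout, and your form asks only whether the responses exist. There is no attention contrast to locate, so the strongest electrodes are the right choice.

1. Reject trials with artefacts and discard the first 0.5 seconds of flicker. The remaining six seconds hold exactly 72 cycles of one tag and 90 of the other.

2. Detrend and Fourier transform each segment. At each electrode, calculate evoked power as |mean(F)|², where F contains the single-trial complex coefficients at a given frequency.

3. Using each person's odd-numbered trials, choose the strongest posterior electrode for each tag, together with its two strongest neighbours. These will usually lie opposite the checkerboard.

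4. Measure power at those electrodes in the even-numbered trials, and average over the three sites. This separation matters most, because choosing and testing a maximum in the same data can make noise look like a response.

5. Divide power at the tag by the mean power in five bins on each side, skipping the immediately adjacent bins. Noise alone gives a ratio of about one on average.

6. Test whether the log ratios exceed zero across volunteers, using a one-sided threshold of .025 for each of the two tags.

7. Plot the spectra. Look especially for a narrow peak at 12 Hz, since spontaneous alpha produces a broader hump in that range.

If both tags stand clear of their surrounding bins, you can sign the form.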